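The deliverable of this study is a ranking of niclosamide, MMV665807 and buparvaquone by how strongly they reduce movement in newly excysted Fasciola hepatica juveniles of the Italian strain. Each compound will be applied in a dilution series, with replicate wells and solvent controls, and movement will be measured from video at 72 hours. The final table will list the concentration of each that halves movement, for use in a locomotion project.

Movement data mislead when stillness is counted as death, since these compounds suppress movement in this strain's juveniles while leaving most viable by staining. Our deliverable, however, concerns movement itself, which video measures directly whatever the fate of the flukes. The standard analysis therefore applies, and no viability stain is needed.

For each well, we will calculate percentage inhibition as 100 × (1 − movement/mean solvent movement). We will fit a concentration-response curve per compound, enter survival as "not determined", and rank the compounds by the concentration giving 50% motility inhibition, lowest first.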